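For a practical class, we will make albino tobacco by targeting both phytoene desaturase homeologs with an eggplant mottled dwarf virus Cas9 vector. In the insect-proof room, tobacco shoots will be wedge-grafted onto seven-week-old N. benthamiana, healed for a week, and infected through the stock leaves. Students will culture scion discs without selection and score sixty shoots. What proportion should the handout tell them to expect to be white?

The visible result lies several steps downstream of delivery, and the first step seems to rest on the assumption that a growing tip receives most. Transport towards a tissue doesn't guarantee extensive infection there, and the cells that later form shoots may be an unrepresentative few.

Both losses apply here. Tobacco scions reach only about 15% indels, against nearly half in tobacco rootstocks, probably because rootstocks become more widely infected. Those figures are thinly supported and vary with the guide. Regeneration then roughly halves the frequency, apparently by favouring uninfected cells. Expect perhaps four or five edited shoots, and fewer white ones, since those need every copy disabled. Students could decide that the guide had failed.

1. Put tobacco underneath, keeping several leaves and their buds, with N. benthamiana as the scion.
2. Heal for seven days, then inoculate two scion leaves.
3. About five weeks later, sequence young symptomatic tobacco leaves and culture the most edited.
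4. With leaf editing of half or more, predict roughly fifteen to twenty edited shoots, including eight to fifteen complete knockouts. Genotype the green ones too.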